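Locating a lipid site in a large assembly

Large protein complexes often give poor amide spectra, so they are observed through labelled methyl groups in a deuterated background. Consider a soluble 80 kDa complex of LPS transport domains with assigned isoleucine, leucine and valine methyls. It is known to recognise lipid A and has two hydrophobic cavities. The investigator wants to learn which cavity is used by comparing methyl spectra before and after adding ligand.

The ligand to begin with is smooth LPS. Compact rough LPS seems sufficient, but without the water-loving O-antigen it may disperse too poorly to occupy either cavity, and sensitive methyl detection cannot reveal an empty site.

Add 0.1 mg/mL first, and proceed towards 0.8 mg/mL while intensities hold relative to the reference. Look for small, clustered shifts that do not saturate. Domain-wide fading, possible at 0.2–0.5 mg/mL, probably reflects micelle binding and locates no cavity. Support for this approach is narrow, so check the region by mutation.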